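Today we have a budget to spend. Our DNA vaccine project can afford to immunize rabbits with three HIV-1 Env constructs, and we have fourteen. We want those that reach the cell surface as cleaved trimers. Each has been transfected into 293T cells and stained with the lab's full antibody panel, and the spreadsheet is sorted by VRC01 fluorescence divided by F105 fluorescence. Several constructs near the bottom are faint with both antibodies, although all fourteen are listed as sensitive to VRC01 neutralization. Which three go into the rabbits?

Before choosing, we have to redo that ranking. A plentiful, well-cleaved Env can barely stain with VRC01 even when VRC01 neutralizes its pseudovirus. The glycan at position 197 can shield the CD4 binding site, and then our spreadsheet divides noise by noise. Our best construct could be in the last row.

So take expression from 2G12 or PGT121, checking both because either epitope can be missing. Subtract mock fluorescence from everything. Divide PGT151 by the expression signal, and then do likewise for F105, b6 and 39F individually. Draw cutoffs from cleaved and uncleaved controls scaled to the same marker.

Shortlist constructs with strong PGT151 and weak binding by those three non-neutralizing antibodies, regardless of VRC01. Strong non-neutralizing binding rules a construct out, while an expressed construct that binds neither kind stays undecided.

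Before ordering rabbits, compare the survivors with their cleavage-defective mutants and blot their surface Env, looking for mostly gp120. This reasoning rests on very few Envs, and only the immunization will tell you which raises better antibodies.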